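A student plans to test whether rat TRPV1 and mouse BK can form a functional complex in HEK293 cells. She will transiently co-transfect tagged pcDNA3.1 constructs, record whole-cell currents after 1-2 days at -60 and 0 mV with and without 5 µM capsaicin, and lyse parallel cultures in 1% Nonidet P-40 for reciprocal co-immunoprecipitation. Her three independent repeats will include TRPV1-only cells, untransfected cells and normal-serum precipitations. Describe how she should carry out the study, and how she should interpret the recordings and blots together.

Her two voltages separate the channels well, provided she uses a sodium-rich bath and potassium-rich pipette solution. At -60 mV, inward current reports TRPV1. At 0 mV, TRPV1 is near reversal, so outward current mainly reports BK.

Overexpression could encourage an association that is rare at native levels. That would matter for a claim about neurons, but she is asking whether a complex can form in HEK293 cells, so modest DNA amounts are precaution enough.

The pipette chelator also intercepts the calcium that links the channels. Millimolar BAPTA could erase coupling, whereas slower EGTA largely spares signalling over tens of nanometres, making the comparison informative. Likewise, Nonidet P-40 can disrupt weak contacts or leave unrelated proteins together in membrane fragments. At 1% it is a reasonable mild choice, and fragments are unlikely to dominate a well-cleared lysate. Probing for an unrelated membrane protein checks this.

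She can go ahead, using 1-2 mM bath calcium and EGTA in the pipette. She should record baseline, brief capsaicin and washout, then test iberiotoxin, calcium-free bath, vehicle and BK-only cells. Parallel cultures should be lysed cold with protease inhibitors, cleared and precipitated through each tag, with inputs and her planned controls blotted alongside.

I would expect inward current in both TRPV1-expressing groups, but substantial toxin-sensitive outward current at 0 mV only with BK present. If that requires external calcium, and reciprocal bands appear with clean controls, she has good evidence for a functional complex in these cells, though not for direct binding. Persistence in millimolar EGTA with suppression by BAPTA would strengthen the case for proximity. Currents alone would show coupling without demonstrated stable association, while bands alone would show association without demonstrated function.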